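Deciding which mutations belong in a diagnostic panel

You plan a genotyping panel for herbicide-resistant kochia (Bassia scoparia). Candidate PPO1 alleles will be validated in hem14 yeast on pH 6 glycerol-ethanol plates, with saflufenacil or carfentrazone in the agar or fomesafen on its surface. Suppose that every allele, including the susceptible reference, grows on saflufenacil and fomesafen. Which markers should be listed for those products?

List none yet. Plates that permit the susceptible allele to grow cannot validate a marker.

In this yeast, saflufenacil is more inhibitory at pH 3, whereas carfentrazone works better at your pH 6. Repeat with 500 µM saflufenacil at pH 3 and 100 µM carfentrazone at pH 6, first confirming that the reference is suppressed. Surface-applied fomesafen fails at both values despite its potency on the enzyme, perhaps from poor uptake.

Accept markers from plates that stop the reference, and require enzyme or whole-plant evidence for fomesafen.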